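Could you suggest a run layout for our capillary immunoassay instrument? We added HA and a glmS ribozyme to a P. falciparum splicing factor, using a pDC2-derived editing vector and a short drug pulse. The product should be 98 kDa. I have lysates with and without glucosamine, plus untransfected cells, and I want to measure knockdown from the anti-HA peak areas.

Each peak sums all the HA-bearing protein migrating at that position, just as a blot band does. Many pDC2 vectors encode 3xHA-Cas9, which can linger after selection and appear on blots at about 168 and 95 kDa. The smaller species could merge with your factor and understate knockdown, while untransfected cells would look perfectly clean.

Look up your vector's tag. If it is HA, include stage-matched parasites expressing that Cas9 and no other HA protein, with and without glucosamine. Choose a separation range covering full-length Cas9, and trust this control only if that peak appears. Apparent sizes can shift in capillaries, so let the control show you where any fragment runs.

Integrate only a resolved peak that neither control contains and that falls with glucosamine. If the peaks merge, switch to an antibody against the factor or a clone verified to lack Cas9. The smaller species is only presumed to be a breakdown product, so also run anti-Cas9 and a plasmid PCR, bearing in mind that the antibody might miss a fragment.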